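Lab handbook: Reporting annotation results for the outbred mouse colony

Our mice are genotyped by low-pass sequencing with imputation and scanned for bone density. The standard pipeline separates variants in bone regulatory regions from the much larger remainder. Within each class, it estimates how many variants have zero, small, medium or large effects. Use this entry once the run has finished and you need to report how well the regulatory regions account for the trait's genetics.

Do not read the outside count directly as missed biology. Small effects are hard to locate, and the remainder offers many substitutes in linkage disequilibrium (LD) with causal variants. A complete annotation may lose few of its fitted effects this way, or most of them. Step 3 matters most because it gauges this leakage in our colony.

1. Tabulate mean counts by class and component over several independent chains. Agreement checks convergence, but all chains can leak alike.

2. Calculate enrichment as (inside non-zero count / inside class size) divided by (outside non-zero count / outside class size). Treat it as probably conservative, since leakage lowers it.

3. Simulate phenotypes on the colony's genotypes, matching heritability, sample size and class sizes. Begin with all causal variants in the regulatory regions, then shift increasing fractions outside. Refit replicates and report every scenario that reproduces your table. If the all-inside scenario does, the counts establish neither an outside contribution nor complete capture. Never borrow a correction factor, because the evidence on leakage comes from idealised simulations and its variation is poorly understood.

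4. Discount small outside effects only if step 3 shows substantial leakage. Otherwise you may discard real signal.

5. Sum inclusion probabilities over short windows, such as 50 kb, because linked variants share signal. Well-supported large outside effects in weak LD with the annotation are better evidence of missed loci.

6. Approximate each class's variance from its counts as 0.0001 × small + 0.001 × medium + 0.01 × large, and divide by the sum over classes. Severe leakage can misplace roughly a fifth to a third, but discount the outside share only if step 3 supports it.

7. Compare validation accuracy with a model without classes. This needs its own check because a truly enriched annotation may not improve prediction.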